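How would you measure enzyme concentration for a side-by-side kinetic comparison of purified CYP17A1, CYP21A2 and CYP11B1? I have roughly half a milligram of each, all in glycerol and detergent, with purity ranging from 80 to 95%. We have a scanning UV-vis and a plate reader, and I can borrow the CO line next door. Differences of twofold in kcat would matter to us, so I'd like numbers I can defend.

I would use CO difference spectra, cross-checked by pyridine hemochromogen. CO counts intact P450 regardless of purity, but dithionite only partly reduces CYP11B1 even with saturating substrate, so the standard assay would inflate its kcat.

1. Dilute each enzyme to about 1 µM in 100 mM potassium phosphate, pH 7.4, with 20% glycerol and its usual detergent. A 0.5 mL sample uses about 28 µg. Record the oxidized spectrum.
2. Add substrate to CYP17A1 and CYP21A2 for stability. For CYP11B1, use 5 mM Cymal-5 instead, which permits full reduction. Keep this detergent out of the kinetics, as it may bind like a substrate.
3. Add a few grains of fresh dithionite and record a baseline from 350 to 500 nm. Bubble CO gently for 30 to 60 seconds in a hood and scan until the peak plateaus, noting any P420. Check CYP11B1's absolute spectrum, where a remaining 392 nm peak means incomplete reduction. Use 91 per mM per cm for A450 minus A490 in the difference spectrum. Run triplicates.
4. Measure hemochromogen on about 100 µg, using 34.7 per mM per cm at 557 nm after reduction.

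Agreement within about 15% is easy to defend. If CO reads low without P420, repeat with 1 µM methyl viologen to help reduction. For CYP11B1, you can skip reduction: add 400 µM 11-deoxycorticosterone, confirm a full high-spin shift and use 96 per mM per cm at 393 nm, although this can count inactive or contaminating heme. If the gap persists, report kcat per heme for all three and give the CO values alongside.

Keep plate-reader BCA as a rough check, since it also counts apoprotein and contaminants, and run kinetics from the same thawed aliquots you quantified.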